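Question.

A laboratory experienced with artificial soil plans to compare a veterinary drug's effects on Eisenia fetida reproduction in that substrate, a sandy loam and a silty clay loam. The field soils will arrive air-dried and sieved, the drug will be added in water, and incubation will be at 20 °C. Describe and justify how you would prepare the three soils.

Model answer. A procedure is being extended beyond the material for which it was developed. Its numerical settings embody that material's properties, so they make new cases seem deceptively familiar. Similarly, software that finds membrane helices reliably in a mixed benchmark can disappoint within one protein family.

The setting at risk is the customary 40–60% of maximum water holding capacity. Worms respond to how tightly water is held, which depends on pore size. The silty clay loam could be near −1,600 hPa at 60%, suppressing reproduction and confusing drought with a soil's influence on toxicity.

I would equalise matric potential. Using triplicate samples packed as in the vessels, I would measure retention curves from pF 0 to at least 2.5, where pF is the base-ten logarithm of suction in hPa. The target is the artificial soil's value at 55%, about pF 1.6. Natural soils may require 65–80% to reach it. After mixing in the drug, I would add the remaining water to each vessel, counting the dosing solution toward the total, and verify moisture and suction in worm-free vessels two days later.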